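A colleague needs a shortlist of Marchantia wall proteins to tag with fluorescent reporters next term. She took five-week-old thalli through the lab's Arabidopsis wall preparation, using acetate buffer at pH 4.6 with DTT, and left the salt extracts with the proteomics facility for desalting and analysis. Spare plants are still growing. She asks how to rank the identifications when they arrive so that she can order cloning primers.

The shortlist depends on fixing the extraction first. Mature Marchantia browns severely in acid despite DTT, and proteins modified by oxidized phenolics may never reach her ranking. The facility's gel filtration will not clear those products.

She should homogenize the spare plants in buffer already containing 10 mM TCEP, a phosphine reductant effective at low pH, alongside 20 mM DTT and roughly 1% polyvinylpolypyrrolidone, readjusted to pH 4.6. A gain in identifications is unproven, so she should look for light brown extracts and reproducible gel bands before resubmitting and choosing targets.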